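Anyone who sees plasma sphingosine 1-phosphate rise after a longer, harder spin might blame leftover platelets, which store this lipid. Yet moderate centrifugation already removes most of them. Further force nudges the reading back up, possibly because squeezed red cells release their own supply.

Bacterial gene delivery can also reverse. Donor cells pass an editing plasmid to recipients by mating, but a crowd of donors engages each recipient repeatedly and can kill it, leaving fewer edited cells. The mechanisms differ, but in both procedures the best result lies partway up the scale.

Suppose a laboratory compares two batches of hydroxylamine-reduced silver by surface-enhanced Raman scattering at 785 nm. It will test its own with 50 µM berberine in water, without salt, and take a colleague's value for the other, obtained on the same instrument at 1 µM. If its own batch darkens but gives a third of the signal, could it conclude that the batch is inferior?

The comparison assumes that a stronger push can only help, which fails whenever the push also spoils what it produces. Berberine corresponds to the spin or the donors, and signal-boosting silver clusters to the clean plasma or edited cells. Too much may restabilise particles by reversing their charge, though this is unconfirmed. The laboratory could discard perfectly good silver.

On this colloid, berberine gives nothing detectable at 0.1 µM, a sharp maximum near 1 µM, and severalfold less at 10–100 µM. Dose alone could explain the gap. Darkening doesn't establish the right dose, and neither does calculating a monolayer. Retest both batches at 1 µM, immediately after mixing, and use the strength of the extinction band near 700 nm to judge how well each has aggregated.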